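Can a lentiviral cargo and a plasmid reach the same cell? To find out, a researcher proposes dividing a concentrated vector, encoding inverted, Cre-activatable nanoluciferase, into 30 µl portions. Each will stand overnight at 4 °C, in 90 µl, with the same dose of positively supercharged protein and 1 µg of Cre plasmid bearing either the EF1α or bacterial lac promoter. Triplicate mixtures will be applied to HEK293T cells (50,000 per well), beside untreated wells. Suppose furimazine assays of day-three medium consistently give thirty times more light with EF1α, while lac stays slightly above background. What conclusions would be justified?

The result would justify concluding that the lentiviral cargo and the plasmid reached the same cell, and that both were functional, in at least part of the culture.

The reporter requires both components. The vector supplies nanoluciferase in an inverted orientation, which yields little enzyme until Cre flips it, and the plasmid supplies Cre. Because Cre is an intracellular protein that does not pass efficiently between cells, substantial activation means that it was made in cells that also held the reporter. EF1α drives strong expression in HEK293T cells, whereas the bacterial lac promoter is nearly silent, so the comparison ties the light to Cre expression. The slight lac signal is consistent with a little reporter leakage or cryptic transcription of Cre.

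Might the EF1α wells simply have integrated more reporter? To explain the result, they would need roughly thirty times as much unflipped, leaky reporter as the controls. Yet both mixtures contain equal portions of one vector stock, the same protein dose and the same mass of DNA, held in the same volume under the same conditions. The protein binds DNA mainly through its phosphate backbone, so exchanging a promoter should barely alter the complexes or their uptake. Pipetting and transduction might vary by tens of percent, which cannot produce a consistent thirtyfold difference across triplicates. Reporter dose is therefore not a credible explanation.

Light in the medium sums the output of the whole well, so the ratio does not give the percentage of cells receiving both components, or say whether they entered as one particle. Neither is needed for the question asked. Under these conditions, a lentiviral cargo and a plasmid can be delivered to the same cell, where plasmid-encoded Cre switches on the viral reporter.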